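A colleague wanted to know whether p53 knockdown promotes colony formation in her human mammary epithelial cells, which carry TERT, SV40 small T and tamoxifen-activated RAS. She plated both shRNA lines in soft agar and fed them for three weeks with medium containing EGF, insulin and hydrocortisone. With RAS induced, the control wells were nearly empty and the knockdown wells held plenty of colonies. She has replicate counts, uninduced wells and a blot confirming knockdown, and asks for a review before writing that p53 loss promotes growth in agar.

Her reading is sound, and she can write it up.

The feeding regimen deserves attention in this system when cells with intact p53 form abundant colonies of their own. An uninterrupted supply of EGF, insulin and hydrocortisone can raise that background until knockdown appears to add nothing. In that event, leaving out the three supplements for the first three days in agar, with RAS on, can uncover the difference.

Her induced controls, however, were nearly empty in complete medium. There is no high background to remove, and the assay already separates the lines. Repeating it with a withdrawal period would cost another three weeks and introduce tolerance of deprivation as a second explanation for the colonies.

She should analyze the plates as usual, applying one size threshold to every well and comparing the lines across biological replicates. The figure should include the uninduced wells and the knockdown blot, and the methods should state the medium. She can conclude that p53 knockdown promotes soft agar colony formation in these RAS-induced cells in complete medium.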